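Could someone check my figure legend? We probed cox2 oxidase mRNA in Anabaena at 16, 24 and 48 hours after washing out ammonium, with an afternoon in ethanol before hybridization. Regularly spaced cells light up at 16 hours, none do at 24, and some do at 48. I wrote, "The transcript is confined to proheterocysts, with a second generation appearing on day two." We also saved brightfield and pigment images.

Those day-two cells may be mature heterocysts. Following prolonged ethanol treatment, cells that stop labeling between roughly 20 and 24 hours can be detectable again at 48, so signal cannot tell you their age. Using only your other images, mark the pigment-poor cells and separate those with thick envelopes from those without. Then overlay the probe and report each group's labeled fraction. Thick-walled positives would contradict your legend. Changing permeability is the probable but unproven explanation, so check the gap with an rRNA probe and an independent RNA assay, and retain late samples in repeats.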